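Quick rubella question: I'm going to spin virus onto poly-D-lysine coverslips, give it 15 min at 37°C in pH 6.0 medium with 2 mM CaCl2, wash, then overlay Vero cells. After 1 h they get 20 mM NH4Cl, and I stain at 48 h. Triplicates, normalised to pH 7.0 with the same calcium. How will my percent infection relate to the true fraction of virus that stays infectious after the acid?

Let's start with the coating, because virus washed off the glass would look just like virus inactivated by acid. Poly-D-lysine is essentially fully charged at both pH 6 and pH 7. The virion becomes somewhat less negative at pH 6, but it is held by many contacts, and exposing its hydrophobic fusion loops should, if anything, make it stickier. Calcium could compete for contacts, but 2 mM is modest beside the medium's salt and is present in both arms. To mimic even a twofold drop, one pH unit would have to release half the particles, which is unlikely.

What else do the shared steps do? Spinning, warming and washing may each cost some infectivity, and some adsorbed particles will never be picked up by cells. Those losses should be similar in both arms and cancel. The acid treatment happens before there are cells to fuse with, and washing restores neutrality before they arrive, so we neither force surface fusion nor acid-stress the cells.

Then we have the overlay. The cells spend part of their hour settling, so NH4Cl will cut off some viable virus before entry. That lowers both counts, and biases the ratio only if acid survivors enter appreciably more slowly, which we have no particular reason to expect. NH4Cl also prevents secondary spread from inflating the counts.

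So we expect your normalised percent infection to approximate the fraction remaining infectious after acid, relative to the pH 7 treatment. A value of 30% means about 30% survived, provided the control infects under roughly a fifth of the cells. Above that, convert each infected fraction f to −ln(1−f) before dividing.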